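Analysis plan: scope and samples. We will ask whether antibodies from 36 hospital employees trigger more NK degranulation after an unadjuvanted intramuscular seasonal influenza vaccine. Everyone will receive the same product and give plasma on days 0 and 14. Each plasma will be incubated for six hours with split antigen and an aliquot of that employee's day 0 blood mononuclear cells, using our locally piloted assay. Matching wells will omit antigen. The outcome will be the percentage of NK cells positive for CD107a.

The customary analysis compares antigen-induced CD107a before and after vaccination, and it can miss a vaccine effect when cells from both visits are cultured in one pool of adult serum. Such serum already supports degranulation at baseline, and the response increases little afterward. That design calls for IFN-γ, grouping by cytomegalovirus status and a local pilot, since findings vary among laboratories.

Our question concerns antibodies. Within each pair, the cells are identical and only the plasma differs, and there is a single vaccine type. CD107a is therefore the appropriate endpoint, and the customary analysis applies.

1. For each plasma, we will subtract the CD107a-positive percentage without antigen from the percentage with antigen.
2. For each employee, we will subtract the corrected day 0 value from the corrected day 14 value.
3. We will plot every pair, report the median difference with its 95% confidence interval, and apply a two-sided Wilcoxon signed-rank test.

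We will report that difference as the change in the plasma's capacity to support influenza-induced NK degranulation.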